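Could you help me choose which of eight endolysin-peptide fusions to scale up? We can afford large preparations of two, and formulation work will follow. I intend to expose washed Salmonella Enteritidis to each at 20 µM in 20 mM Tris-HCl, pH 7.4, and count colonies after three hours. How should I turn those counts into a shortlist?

A shortlist from that assay could exclude a strong candidate. A fusion can do nothing measurable in Tris at pH 7.4 but kill in HEPES at that pH, or in Tris at pH 8.0. That is established for just ENDO-1252/KL9P against one strain, and the reason is unresolved, but check your eight before committing money.

Test each in both buffers at 20 mM and at both pH values, using about a million CFU/mL. Keep your 20 µM dose and minimize added salt. Pair every condition with a control given the same volume of storage buffer without protein. Hold at 37°C and plate at 0, 3, 6 and 12 hours so that slow killing is counted.

Tabulate control minus treated log10 counts by condition and time, omitting conditions whose controls die. Repeat positives with independent cultures. Drop constructs that remain negative throughout, recording what you tried.

Take every confirmed killer into your proposed formulation at small scale, and scale up the two that perform best there.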